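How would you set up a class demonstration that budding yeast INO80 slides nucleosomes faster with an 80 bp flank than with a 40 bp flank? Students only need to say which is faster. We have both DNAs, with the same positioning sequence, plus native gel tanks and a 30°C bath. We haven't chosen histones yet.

Unequal DNA affinity for the histone core might worry you, but both constructs share a positioning sequence.

The standard choice, Xenopus octamer, would give your enzyme a foreign substrate. That can depress activity, probably by discouraging the activated state, and yeast INO80 is indeed much slower on frog histones than on its own.

For this to mislead, the answer would have to depend on absolute speed or on seeing activation. Yours depends only on the order of two rates. Both fall together, and the shorter flank remains about 100-fold slower with either histone source.

Use Xenopus octamer on both DNAs. Mix 40 nM enzyme with 10 nM nucleosomes, start with 1 mM ATP, and have students compare timed samples side by side.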